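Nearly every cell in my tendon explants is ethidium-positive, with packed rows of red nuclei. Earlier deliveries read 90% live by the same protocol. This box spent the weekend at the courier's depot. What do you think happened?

Most likely the tissue died in transit, through freezing, overheating or exhausted medium. Rows of nuclei are normal tenocyte architecture, and your earlier results make the protocol an unlikely culprit.

- Stain a lengthwise slice from the middle of an explant, since cut ends and surfaces always show some death. Include fresh tendon if you can. If that is red too, remake the dyes and check the ethidium dilution.
- Look for calcein signal below the cut surface. If there is little, confirm with resazurin after overnight culture, against a killed piece.
- Ask for the temperature history, and check for leaks or yellow, cloudy medium.

If resazurin is near background, replace the batch. Photograph the packaging for a claim, and request Monday or Tuesday dispatch with a temperature logger.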